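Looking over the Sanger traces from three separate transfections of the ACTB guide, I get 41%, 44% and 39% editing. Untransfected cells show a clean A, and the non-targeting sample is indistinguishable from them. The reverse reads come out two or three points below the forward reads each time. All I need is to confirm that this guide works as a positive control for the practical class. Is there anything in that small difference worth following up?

No, there is nothing here to follow up. Editing of 39 to 44% across three transfections, with clean untransfected and non-targeting controls, makes this a good positive control.

A consistent gap of two or three points between directions is normal for Sanger sequencing. Peak heights depend on the dye and neighbouring bases, and you are comparing A with G in one read and T with C in the other.

For the class, pick whichever direction gives the cleaner trace and have everyone use the same primer and calculation. Tell students to expect roughly 40%, perhaps less with first-time transfections. Aliquot the guide stock you have just tested, and freeze some edited and control cDNA as a backup for anyone whose transfection or extraction fails.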